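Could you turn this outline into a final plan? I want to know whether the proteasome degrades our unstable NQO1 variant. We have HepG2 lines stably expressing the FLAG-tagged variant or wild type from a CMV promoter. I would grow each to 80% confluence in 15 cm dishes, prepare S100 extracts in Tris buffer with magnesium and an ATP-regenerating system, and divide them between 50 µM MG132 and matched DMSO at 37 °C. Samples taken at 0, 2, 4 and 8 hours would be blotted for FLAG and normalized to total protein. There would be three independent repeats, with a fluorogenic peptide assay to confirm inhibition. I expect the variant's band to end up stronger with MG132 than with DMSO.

Your expectation is reasonable, though in an extract MG132 can only preserve protein that is already there. S100 lacks ribosomes, so the usual worry that MG132 boosts CMV-driven expression does not apply. Both arms also start from the same material, which makes differences in expression between your lines unimportant to that comparison.

The rate of loss is less certain. A 15 cm dish should give a milligram or two of soluble protein, which in 200 µl is already some twenty to forty times more dilute than cytoplasm. A variant lasting an hour or two in cells could therefore take several hours to decay in the tube. Your time course suits that, but lysing in a millilitre or more could leave both arms flat, particularly as ATP regeneration fades. The peptide assay would not warn you, because peptide cleavage needs neither ubiquitination nor unfolding.

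There is no shortage of inhibitor, since 50 µM exceeds the likely proteasome concentration by a hundredfold or more. That dose is also well above what inhibits calpains and several cathepsins, however, and homogenization can release lysosomal enzymes. Over eight hours, these could plausibly clip a loosely folded protein or its tag. I think the proteasome is the likelier culprit, but MG132 protection and peptide inhibition would look the same either way.

For the final plan, prepare both extracts in minimal volume, aiming for 5 to 10 mg/ml and pooling dishes if needed. Divide each among DMSO, 50 µM MG132 and an added arm with 5 µM epoxomicin, all with matched solvent. Keep your ATP system, four time points, total protein normalization, peptide assay and three repeats. If the variant declines faster than wild type and both inhibitors slow its loss, you can conclude that the proteasome degrades it in these extracts.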